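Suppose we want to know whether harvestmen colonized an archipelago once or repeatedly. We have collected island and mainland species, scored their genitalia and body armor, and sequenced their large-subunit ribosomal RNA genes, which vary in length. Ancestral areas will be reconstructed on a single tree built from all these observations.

Ordinarily, direct optimization receives whole unaligned fragments, which lets morphology steer their alignment. It minimizes sequence cost plus morphological steps, so realignment can cheapen morphology's preferred tree and conceal conflict, even with equal costs.

But rRNA evolves under selection to fold. Compensatory substitutions preserve stems, while length changes concentrate in variable regions. Structure therefore identifies many homologous positions independently of anatomy.

It follows that we should fix those positions as prealigned, optimize only ambiguous regions, and give non-homologous helices separate fragments. We then reconstruct colonizations, remembering that morphology can still influence the ambiguous regions.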